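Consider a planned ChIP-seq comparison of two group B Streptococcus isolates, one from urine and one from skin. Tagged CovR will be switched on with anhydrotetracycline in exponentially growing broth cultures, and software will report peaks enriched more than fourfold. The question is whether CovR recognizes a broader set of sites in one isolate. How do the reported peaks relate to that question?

Begin with what makes a peak. Roughly, signal above background is proportional to occupancy multiplied by ChIP recovery. Occupancy depends on the DNA sequence, the amount of CovR and its phosphorylation. A cutoff then converts this continuous signal into yes or no.

A shared site can therefore pass in just one isolate. At a low dose, strong peak counts can differ more than twofold. Phosphorylation may underlie that gap, but protein amount or recovery could as well. Nor do counts track activity, since lowering phosphorylation can weaken promoter peaks while adding peaks elsewhere.

It follows that you should vary what you can and measure the rest. Induce each isolate at 50 and 200 ng/ml, as the higher dose narrows the gap. Track background with untagged and uninduced controls. Laboratories report differing phosphorylation effects, so run your own Western and Phos-tag blots. Then compare enrichment at matched positions, treating promoters and non-promoters separately.

Examine phosphorylation, gene content and sequence before assigning a site to either isolate alone. Accept it as shared whenever both pass identical cutoffs at either dose.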